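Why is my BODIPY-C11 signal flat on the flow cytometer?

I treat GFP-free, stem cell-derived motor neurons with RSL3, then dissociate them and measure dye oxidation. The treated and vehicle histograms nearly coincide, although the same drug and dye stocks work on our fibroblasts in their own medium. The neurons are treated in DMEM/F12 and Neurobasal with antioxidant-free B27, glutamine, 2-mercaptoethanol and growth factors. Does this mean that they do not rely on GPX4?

Swapping in antioxidant-free B27 is the usual precaution, but it leaves your 2-mercaptoethanol behind. That thiol can suppress RSL3-induced ferroptosis even though GPX4 lies downstream of cystine uptake, so flat histograms cannot establish independence from GPX4.

Treat sister cultures with and without it, exchanging the medium completely and preparing RSL3 in the matching medium. Compare each oxidized-to-reduced dye ratio with its own vehicle control, and include 1 µM ferrostatin-1 controls. Reports of this protection conflict, so let that comparison decide. A ferrostatin-sensitive shift appearing only without the thiol points to masking.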